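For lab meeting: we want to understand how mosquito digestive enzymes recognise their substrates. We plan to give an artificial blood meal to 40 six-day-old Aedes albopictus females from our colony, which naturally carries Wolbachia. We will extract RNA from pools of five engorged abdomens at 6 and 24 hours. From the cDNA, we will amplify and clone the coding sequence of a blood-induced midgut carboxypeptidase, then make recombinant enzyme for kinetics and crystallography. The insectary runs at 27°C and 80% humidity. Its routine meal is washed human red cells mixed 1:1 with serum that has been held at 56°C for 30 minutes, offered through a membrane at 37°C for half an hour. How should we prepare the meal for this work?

Your meal has one job here, which is to get females to engorge and switch on the carboxypeptidase gene so that you can recover its coding sequence. The kinetics and structure will come from recombinant protein, so the meal matters only if it could prevent that cloning or change the product.

The heated serum is the first thing to question. Holding it at 56°C for 30 minutes inactivates complement and some other labile proteins, but it leaves the bulk protein available for digestion. Induction depends on that protein and the amino acids released from it, and the serum and red cells together supply plenty. Any change in serum protease inhibitors would affect enzymes in the gut, without carrying through to your purified preparation.

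Washing the cells could matter if it removed the cue to engorge. However, intact red cells retain the adenine nucleotides that stimulate feeding, the meal is warm, and your colony already feeds on it routinely. You are also selecting engorged females, so those that refuse it will not dilute the pools.

Wolbachia might make the blood source important if you were measuring fecundity, egg viability or symbiont density. Here, even a modest shift in expression would leave the encoded enzyme unchanged, and a natural infection gives no reason to expect the gene to be silenced.

The blood itself could interfere with recovery, since abdomens will contain haem and some human RNA, especially at 6 hours. Ordinary RNA purification removes most of the haem, and gene-specific primers will select the mosquito transcript. Sampling at both 6 and 24 hours also covers early and later induction, and PCR does not require you to catch the peak. None of this favours a different recipe.

Use your routine meal unchanged: washed human red cells mixed 1:1 with the heat-treated serum, offered through the membrane at 37°C for half an hour. I am highly confident that it will induce ample transcript for cloning.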